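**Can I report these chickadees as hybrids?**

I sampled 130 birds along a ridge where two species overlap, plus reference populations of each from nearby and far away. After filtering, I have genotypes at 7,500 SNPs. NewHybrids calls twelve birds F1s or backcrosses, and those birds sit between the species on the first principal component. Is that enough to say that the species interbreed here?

**Best answer:** Yes. A small minority of hybrid calls would be suspect if it came from ten or so microsatellites. Different species can carry alleles of the same length, and across so few loci, chance sharing can make pure birds appear mixed.

You have 7,500 SNPs, so chance resemblance at individual loci averages out. Intermediate ancestry across the genome is just the evidence one would seek to confirm a doubtful microsatellite call. Go ahead and report recent hybridization, giving each bird's class probabilities, your assignment cutoff and the principal component plot.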